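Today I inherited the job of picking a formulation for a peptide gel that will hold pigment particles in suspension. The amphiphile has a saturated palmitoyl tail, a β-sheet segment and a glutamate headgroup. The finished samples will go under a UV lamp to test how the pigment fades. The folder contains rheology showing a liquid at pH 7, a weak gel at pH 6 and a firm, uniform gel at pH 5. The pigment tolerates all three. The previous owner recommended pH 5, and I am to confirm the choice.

A hasty review would reject pH 5 just because an acidic peptide amphiphile is going under a lamp, and would leave me with a liquid in which the pigment could settle.

When does acid gelation actually cause that sort of trouble? It matters when the tails contain diacetylenes that must join under light. Those groups seem to need a specific alignment, and neutralizing the headgroups can produce a firmer material that reacts less well. For such a molecule, I would begin with the neutral liquid and compare polymer spectra across pH values.

This tail is palmitoyl, though. It has no diacetylene, and the lamp is there only to age the pigment. The gel gets its strength from physical assembly, with no later polymerization to protect. The rheology in the folder therefore measures the very property we want, and I can read it at face value.

I will confirm pH 5, disperse the pigment before adding the acid, and make the routine check that the loaded gel sets evenly and keeps the particles suspended.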